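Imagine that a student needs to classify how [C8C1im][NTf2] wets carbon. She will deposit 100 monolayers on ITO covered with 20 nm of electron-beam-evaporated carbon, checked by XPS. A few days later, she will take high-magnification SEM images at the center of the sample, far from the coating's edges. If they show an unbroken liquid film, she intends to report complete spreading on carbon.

A wetting image describes carbon only while the carbon remains in place.

**When is that in doubt?**

Evaporated carbon on ITO can open under some imidazolium liquids and doses, or detach at its edges. This liquid can develop pinholes at 200 monolayers.

**Does that affect her sample?**

No. She is using 100 monolayers on 20 nm of carbon, far from edges. Under those conditions, the liquid spreads completely and the surface can reasonably be treated as carbon.

**What should she conclude from an unbroken film?**

She should report complete spreading on carbon at 100 monolayers, as planned.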